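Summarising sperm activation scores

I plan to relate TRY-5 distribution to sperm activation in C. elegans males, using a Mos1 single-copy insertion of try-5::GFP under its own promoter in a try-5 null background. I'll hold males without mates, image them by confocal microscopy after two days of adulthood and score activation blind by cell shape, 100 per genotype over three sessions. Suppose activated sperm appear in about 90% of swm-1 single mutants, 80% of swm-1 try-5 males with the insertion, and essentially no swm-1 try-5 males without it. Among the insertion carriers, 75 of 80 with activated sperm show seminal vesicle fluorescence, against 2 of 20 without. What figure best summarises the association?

The counts are useful only if the fluorescence represents working TRY-5, so the tag deserves attention first. GFP could impair the folding, secretion or activity of a secreted protease. To undermine this experiment, it would have to leave the fusion largely inactive or badly misplaced. Yet the insertion is the only source of TRY-5 in these males, and it restores activation from essentially zero to 80%, close to the 90% seen with the native gene. A slight loss of function is possible, but a seriously defective fusion does not fit that rescue.

Mounting and imaging could also contribute. Coverslip pressure might displace gonadal fluid, and neighbouring gut granules fluoresce in the green channel. Either would have to affect activated males far more often than the others to create this contrast. Confocal sectioning should separate gut from seminal vesicle, and the males lacking the insertion show that handling alone does not activate sperm. These effects might explain a few discordant animals, but hardly the overall pattern.

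Among carriers, seminal vesicle fluorescence occurs in 75 of 80 males with activated sperm and 2 of 20 without. The resulting table has 75 with both features, 5 with activation only, 2 with fluorescence only and 18 with neither. The odds ratio is (75 × 18)/(5 × 2), or 135, with a rough 95% interval of 24 to 750. That width reflects the small discordant counts.

The clearest summary is therefore 94% versus 10% fluorescent, a difference of about 84 percentage points, reported with the raw counts. If a single conventional association statistic is wanted, the odds ratio of 135 with its interval serves. This is a strong association between TRY-5 in the seminal vesicle and sperm activation, although a single time point cannot show which came first.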